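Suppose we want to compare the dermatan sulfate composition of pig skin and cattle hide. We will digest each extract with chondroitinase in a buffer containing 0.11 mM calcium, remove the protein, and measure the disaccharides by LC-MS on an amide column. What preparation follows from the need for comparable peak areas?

Each peak area arises from a column separating a disaccharide and an electrospray ionizing it, so preparation must protect both. Practical experience, without a controlled comparison, is that calcium-containing digests cost an amide column its separation relatively quickly unless EDTA is present. Removing protein is therefore insufficient. Ionization can be suppressed by PEG, and polyethersulfone and polypropylene plates release PEG-like polymers into water/acetonitrile, whereas cellulose runs clean. So bring the finished skin and hide digests to 2.5 mM EDTA, heat at 95 °C for 10 minutes, centrifuge, and filter through a 30 kDa cellulose plate.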